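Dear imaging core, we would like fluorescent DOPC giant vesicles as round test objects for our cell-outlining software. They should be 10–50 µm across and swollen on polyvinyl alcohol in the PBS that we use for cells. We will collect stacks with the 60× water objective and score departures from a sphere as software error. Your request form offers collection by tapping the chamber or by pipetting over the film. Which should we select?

The two options are interchangeable only if the product is already lying in separate pieces when we collect it. Material that grows as a packed layer tends to come away in chunks when its support is struck, so the choice turns on the growth conditions.

For your order, the deciding condition is PBS. Had you asked for 10 mM Tris, the vesicles would grow as separate spheres and a light tap would do. At physiological salt they grow as abutting domes fixed to the film, an effect whose cause is not settled. Tapping releases dense clusters that appear as touching rings. Your program might merge those outlines, or correctly trace a flattened contact and be marked wrong, and its error on isolated objects would be overstated.

Please select pipetting, and ask for a low lipid load as well, so that the vesicles have room to grow apart. We will begin with 5 µl of 1 mg/ml lipid on a 22 mm circle, vacuum dry it for two hours or more, and swell it for an hour in 1 ml of PBS. We will then pass 200 µl gently in and out of a tip held just above the surface, avoiding both knocks and sonication, and transfer with a cut tip to a casein-treated chamber. We cannot promise a particular yield, so allow time for us to inspect the first batch and repeat it with less lipid if clusters remain.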